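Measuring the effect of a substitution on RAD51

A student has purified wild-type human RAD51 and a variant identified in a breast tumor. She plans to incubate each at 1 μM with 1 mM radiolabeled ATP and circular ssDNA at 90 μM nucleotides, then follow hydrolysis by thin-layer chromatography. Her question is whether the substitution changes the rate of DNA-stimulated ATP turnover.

She should compare the proteins near 3 μM nucleotides, or three per protomer. Wild-type activity rises to a peak and then declines as ssDNA increases, so her thirtyfold excess could make it resemble a variant with little more than half its turnover.

To locate each peak, she should hold protein and ATP constant and test 0, 1, 2, 3, 4, 6, 10 and 30 μM nucleotides. A lower peak in the same position argues against weak binding. A peak at higher DNA suggests impaired binding or assembly and calls for a separate binding assay.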